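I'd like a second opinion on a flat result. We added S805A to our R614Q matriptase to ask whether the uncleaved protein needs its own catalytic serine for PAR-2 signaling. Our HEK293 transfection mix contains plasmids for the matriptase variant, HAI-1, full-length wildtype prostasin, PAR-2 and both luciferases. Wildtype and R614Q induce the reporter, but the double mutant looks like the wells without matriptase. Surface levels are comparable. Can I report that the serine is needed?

Yes, that is the right reading. Silence from an uncleavable matriptase is suspect when the stimulus is soluble prostasin, which can work on wildtype while missing a functional zymogen. Your cells already make full-length, anchored prostasin, and the R614Q response shows that this stimulus supports the uncleaved protein. You have no reason to change the format.

Finish the analysis in the ordinary way. Calculate firefly over Renilla for each well, then express it relative to the no-matriptase wells that received the same prostasin plasmid. Summarize across independent transfections with the same amount of HAI-1. Make R614Q versus the double mutant your main comparison, because those constructs differ only at the catalytic serine. Show the surface measurements beside it, so readers can see that poor delivery to the membrane does not explain the loss.

You can then state that zymogen-locked matriptase needs its catalytic serine to support PAR-2 signaling in these overexpressing cells. Leave open which protease cuts the receptor. The zymogen might activate prostasin or be stimulated by it, and the reporter cannot distinguish those routes.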